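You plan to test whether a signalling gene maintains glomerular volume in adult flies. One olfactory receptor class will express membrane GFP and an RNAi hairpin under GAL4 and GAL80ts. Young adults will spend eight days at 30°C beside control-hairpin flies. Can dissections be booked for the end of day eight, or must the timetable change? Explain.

A long, fully induced treatment of the measured cells raises the possibility that cumulative injury will be read as a specific effect. That requires an agent harmful at the exposure used. Tetanus toxin is one, since it damages these axons and probably distorts their volume. Toxin experiments therefore call for about eight days of aging at 17°C and only four at 27.5°C.

These flies, however, express a hairpin. The precaution belongs to the toxin, and eight days at 30°C is a workable schedule for RNAi experiments measuring glomerular volume. The controls share any effect of warmth. Shift both groups as planned, dissect at the end of day eight, and compare their volumes.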